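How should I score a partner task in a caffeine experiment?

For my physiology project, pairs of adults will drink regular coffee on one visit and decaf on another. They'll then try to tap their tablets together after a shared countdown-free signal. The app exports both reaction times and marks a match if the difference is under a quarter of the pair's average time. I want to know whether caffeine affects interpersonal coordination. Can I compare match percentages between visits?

Not on their own, because your tolerance depends on speed. A 120 ms gap fails when the average time is 0.4 s and passes when it is 0.8 s. Any change in pace between visits could therefore look like a change in coordination. In button versions, couples also often win by simply going as fast as possible.

Results are mixed across labs, so try your app on some pilot pairs and look at their reaction time distributions and raw gaps.

If lots of them race and often match, and you want deliberate timing, a speed penalty is worth trying. Take each time t in seconds and calculate A = (exp(t) − 1)/2.5 if it is under 1.6, or A = t otherwise. A match now requires a raw gap below (A1 + A2)/8. Tell everyone that rushing makes matching harder, and keep the equation and breakpoint to yourself. It isn't known whether this actually curbs racing, so pilot that version too.

If racing is uncommon or rarely pays, leave the app alone. Use one rule for both visits, report gaps with times, and don't call extra matches closer synchrony when pairs are merely slower.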